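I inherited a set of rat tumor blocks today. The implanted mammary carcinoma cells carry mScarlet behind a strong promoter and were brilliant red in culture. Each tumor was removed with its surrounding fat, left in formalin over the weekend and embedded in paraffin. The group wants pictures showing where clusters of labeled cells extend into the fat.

My habit would be to start with retrieval and an antibody, but that spends two days on something I might see in an hour. The heating could also wipe out whatever fluorescence remains. These cells hold so much mScarlet that a surviving fraction may be enough.

I'll cut consecutive 5 μm sections and include an unlabeled tumor. One slide from each goes on the 60°C plate until the wax melts. Next come two xylene baths, 95% ethanol, 75% ethanol and distilled water, at three minutes apiece. I'll coverslip straight away with aqueous antifade containing DAPI and take widefield red images, holding the brightest cells just under saturation and reusing that exposure for the control. I'll trust cell-shaped signal well above the control. Anything that also glows green is probably autofluorescence.

Support for this is qualitative and comes from mouse lung, and other labs have had uneven luck even with bright reporters. I'll therefore immunostain the next section of a known positive tumor and compare the patterns. Blank or doubtful slides will get antibodies too.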